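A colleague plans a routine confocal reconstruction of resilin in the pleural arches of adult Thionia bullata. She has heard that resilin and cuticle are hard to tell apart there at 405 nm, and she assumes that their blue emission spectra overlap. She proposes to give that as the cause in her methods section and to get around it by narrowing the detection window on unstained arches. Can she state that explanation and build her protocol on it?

She should do neither. The cuticle of these arches does fluoresce blue at 405 nm, and she can write that blue alone fails to identify resilin. Spectral overlap is only a candidate explanation for poor contrast. Resilin might instead be weakly excited, which a narrower window would not remedy.

She should stain overnight with Acridine Orange at 0.01 mg/ml in PBS with 1% Triton X-100, which works without settling the cause. She should then reconstruct resilin from 488 nm excitation (collecting 520–580 nm) and cuticle from 405 nm excitation (collecting 410–465 nm).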